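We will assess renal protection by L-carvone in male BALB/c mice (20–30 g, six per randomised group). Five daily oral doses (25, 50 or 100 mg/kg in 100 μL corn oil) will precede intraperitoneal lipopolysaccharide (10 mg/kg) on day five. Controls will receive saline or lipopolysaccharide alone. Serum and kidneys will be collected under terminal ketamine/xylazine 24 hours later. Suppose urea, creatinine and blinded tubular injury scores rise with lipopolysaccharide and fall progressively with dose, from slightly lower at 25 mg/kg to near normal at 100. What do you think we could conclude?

Corn oil is not wholly inert. It supplies linoleic acid, tocopherols and calories, any of which could modify the response to lipopolysaccharide, and repeated oral dosing adds handling stress. The controls receive neither oil nor that handling. However, 100 μL provides roughly 0.8 kcal, a small share of daily intake, and every treated group receives the same volume on the same schedule. To explain near-normal kidneys at 100 mg/kg, oil or handling would have to protect strongly at 25 mg/kg too, where injury is only slightly reduced. They could account for that small improvement, but not for the progression with dose. If the oil worsened injury, the benefit of carvone would be somewhat understated.

The serum markers could also shift for reasons other than kidney damage. Ketamine/xylazine lowers renal perfusion, but it is given to every group and acts for only minutes before collection, too briefly for much urea or creatinine to accumulate. Carvone is a ketone, so interference with a Jaffe creatinine assay is conceivable, but little should remain a day after dosing, and interference would not also lower urea and blinded tubular injury scores. Agreement among the three measures makes either artefact unlikely.

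The results would support the conclusion that L-carvone pretreatment dose-dependently reduces lipopolysaccharide-induced kidney dysfunction and tubular injury at 24 hours in male BALB/c mice, with near-normal values at 100 mg/kg. An oil-plus-lipopolysaccharide group would establish whether the slight benefit at 25 mg/kg belongs to carvone, but the main conclusion does not depend on it. The experiment would not distinguish a direct renal action from a milder systemic inflammatory response, or show that carvone treats injury that is already established.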